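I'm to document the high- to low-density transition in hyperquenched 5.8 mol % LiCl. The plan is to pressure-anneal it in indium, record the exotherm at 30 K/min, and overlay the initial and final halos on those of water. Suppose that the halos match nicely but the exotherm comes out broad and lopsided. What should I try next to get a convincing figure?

I could try smaller chips and better pan contact. But that assumes a sharp event is there, and my only grounds would be matching endpoints. A compacted glass can reach a similar endpoint just by unjamming as it warms. With this much salt, that probably happens right around water's transition, so the breadth could be real, and I'd be polishing a picture of relaxation to label it polyamorphism. Other groups don't all find the same limit, so I need to check rather than assume either way.

I'll go after the glass transitions, with water and a concentrated solution for comparison. I'll stop just after the exotherm, before crystallization, give it 30 minutes at 128 K, cool and rescan. Does the dense glass have its own transition near 120 K, or do both states share the concentrated solution's large one at 140–142 K? I mustn't judge from the rescan only, since transforming samples can have a large step there too.

Then I'll take patterns every 2 K. Salt-broadened halos can blur a jump, so drift counts only if calorimetry agrees. If both point that way, my caption will say that the glass relaxes continuously toward its ambient-pressure structure.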